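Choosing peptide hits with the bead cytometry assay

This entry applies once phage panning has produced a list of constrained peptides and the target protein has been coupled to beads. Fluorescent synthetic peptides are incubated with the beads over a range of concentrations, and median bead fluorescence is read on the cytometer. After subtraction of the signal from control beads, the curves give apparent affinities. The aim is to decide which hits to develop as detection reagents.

1. Obtain each hit with an N-terminal dye, with a C-terminal dye and with no dye, using short spacers. The former phage junction is not automatically a safe site, because a fluorophore may disrupt binding where a protein did not. On a small budget, buy one conjugate and the free peptide.

2. Run the conjugates side by side. Suspect the label when their apparent affinities differ far more than replicates do. A smooth curve alone cannot reveal interference.

3. Determine the free peptide's Kd by surface plasmon resonance and rank on it. This step matters most, since a badly placed dye can turn nanomolar binding into micromolar binding.

4. Reject a hit only after step 3 confirms weakness. Take particular care with a family's sole member, since no relative remains to replace it.

5. Choose the dye position separately for each peptide. The evidence is too sparse to favour one end or predict which hits will suffer.

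6. Measure affinity again whenever the cargo changes, because each attachment creates a different molecule.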